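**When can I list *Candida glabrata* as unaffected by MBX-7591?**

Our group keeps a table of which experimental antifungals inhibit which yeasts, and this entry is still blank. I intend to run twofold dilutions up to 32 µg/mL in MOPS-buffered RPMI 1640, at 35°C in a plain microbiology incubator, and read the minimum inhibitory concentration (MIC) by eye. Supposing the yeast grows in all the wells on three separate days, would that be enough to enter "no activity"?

**Best answer**

The plain incubator is what catches my eye, because all three repeats would be in room air. With another yeast, *Cryptococcus neoformans*, MBX-7591 blocks growth in broth under 5% CO2 yet barely works in air. With the mold *Aspergillus fumigatus*, the gas makes no difference. Whether *C. glabrata* follows either pattern is an open question. If it resembles *Cryptococcus*, you would record the same false negative three times.

Make two identical plates for each run, including drug-free and medium-only wells. Omit fatty acid supplements, since oleic acid counteracts this compound. Inoculate from a single suspension, apply breathable seals, and incubate one plate in air and the other in 5% CO2 for the same time at 35°C. Score each against its own controls, repeating the run if those grow badly or the pH moves.

Put both MICs in your table. Accept a reproducible fall of at least fourfold as a CO2 effect, and use air alone for that isolate if the values agree within twofold. Enter "no activity up to 32 µg/mL" only when both plates are negative.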